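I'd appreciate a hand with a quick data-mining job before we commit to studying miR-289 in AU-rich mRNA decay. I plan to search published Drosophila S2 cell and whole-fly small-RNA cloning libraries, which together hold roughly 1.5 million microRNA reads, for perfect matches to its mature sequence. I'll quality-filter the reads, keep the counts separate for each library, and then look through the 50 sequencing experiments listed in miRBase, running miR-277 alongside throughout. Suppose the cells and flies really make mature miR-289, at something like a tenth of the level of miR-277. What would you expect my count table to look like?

Let's put rough numbers up first. If miR-277 is 1% of microRNA reads, we have 15,000 of those and expect about 1,500 for miR-289.

Now, what does library preparation do to it? Ligases favour certain ends and folds, and reverse transcription and PCR add their own preferences, so one microRNA can be under-recovered tenfold or occasionally a hundredfold. That would still leave 150 or 15 reads. Reaching zero needs over a thousandfold loss relative to miR-277, repeated across the other experiments with their differing protocols, which is unlikely.

The gel cut and our search both also select on length. The annotated miR-289 is a prediction and unusually long, about 26 nucleotides, whereas a real product would probably be nearer 22. Demanding the entire annotated string could miss it, so we should count reads of 18 nucleotides or more that match perfectly within the hairpin.

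Counted that way, we should see hundreds to a few thousand miR-289 reads in total, with a consistent 5′ end, appearing in most libraries where miR-277 is plentiful. The ratio will scatter widely around one tenth, and shallow libraries may show zeros. Near-zero counts everywhere beside abundant miR-277 would be strong evidence against the expression level we supposed.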